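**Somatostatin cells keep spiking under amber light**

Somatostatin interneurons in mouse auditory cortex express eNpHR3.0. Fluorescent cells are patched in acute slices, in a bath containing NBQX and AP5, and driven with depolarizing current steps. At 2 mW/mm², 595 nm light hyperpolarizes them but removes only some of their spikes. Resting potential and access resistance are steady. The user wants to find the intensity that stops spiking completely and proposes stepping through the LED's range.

Residual spikes arise when the chloride current pumped by halorhodopsin is too small to offset the injected current. Photocurrent grows with intensity until it saturates, and it also depends on expression and the cell's depth.

A full power series deserves caution in awake cortex, where inhibition stabilizes recurrent excitation. There, strong interneuron suppression may erase sensory responses and leave lasting burstiness that affects later trials with or without light. That risk is unquantified and reports differ between labs, so in such experiments, stop at the first clear rise in spontaneous firing and check light-off activity before and after.

Here, the cells sit in a slice with NBQX and AP5 blocking fast glutamatergic transmission. There is no recurrent excitation to run away, and the measurement concerns one cell's response to current. Run the power series as proposed.

1. Measure power at the specimen and divide by the illuminated area to obtain irradiance.
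2. Note resting potential, input resistance, and access resistance. Choose a current step that gives reliable spiking.
3. Alternate light-off and light-on steps at intensities spanning the range, with several repeats each. Keep pulses short and allow recovery between them to limit heating and chloride loading.
4. Calculate percentage suppression from spike counts as 100 × (off − on)/off, and plot it against irradiance.
5. Take the lowest intensity that removes all spikes on every repeat, and report it together with the injected current.
6. Confirm that light-off spiking and the initial recording properties are unchanged, then repeat across cells and animals.

If suppression levels off below 100%, measure photocurrent in voltage clamp. A small saturated current suggests weak expression, whereas a large one suggests that the current step is too strong. The resulting curve applies to these recording conditions, since equal brightness can produce quite different suppression in another preparation.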